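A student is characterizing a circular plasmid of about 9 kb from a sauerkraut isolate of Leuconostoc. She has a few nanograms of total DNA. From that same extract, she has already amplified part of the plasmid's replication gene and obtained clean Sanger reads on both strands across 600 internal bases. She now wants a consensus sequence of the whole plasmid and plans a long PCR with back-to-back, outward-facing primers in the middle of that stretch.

**Question 1. When does this primer design leave a plasmid sequence incomplete?**

Primers become part of the product, so the roughly 50 bases they cover report the oligos instead of the template. This matters when those bases have never been read from the sample, as when primers come from a reference map. In that case, inward-facing primers spanning about 130 bp are useful. With PrimeSTAR GXL, they yield a full-circle product alongside the short one, and it carries an internal copy of each binding site.

**Question 2. Does she need to change her plan?**

No. Both binding sites lie within the 600 bases she has already read from this extract. They were internal to that earlier amplicon, so their sequence came from the plasmid itself. Sanger reads would not exclude rare variants, but she wants only a consensus, and clean reads on both strands supply it. Her outward primers hide nothing she still needs to learn.

**Question 3. How should she complete the work?**

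She should choose two unique, nonoverlapping sites, with the primers' 5′ ends adjacent and their 3′ ends pointing apart. She should amplify about a nanogram of extract with a high-fidelity, long-range polymerase, following its recommended conditions for 9 kb and including a no-template control.

Next, she should run a 0.7% agarose gel, purify the band near 9 kb and sequence it. After trimming the terminal primers, she should assemble the reads de novo. The Sanger sequence will overlap both ends of that assembly, so merging the two fills the primer sites and closes the circle.

Finally, she should map the reads back, inspect abrupt depth changes away from the amplicon ends for deletions, and check that the two data sets agree wherever they overlap.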